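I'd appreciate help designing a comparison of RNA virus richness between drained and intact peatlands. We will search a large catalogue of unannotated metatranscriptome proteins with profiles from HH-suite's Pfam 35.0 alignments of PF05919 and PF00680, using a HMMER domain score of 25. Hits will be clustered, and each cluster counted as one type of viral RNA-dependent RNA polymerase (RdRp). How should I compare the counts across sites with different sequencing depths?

Score every hit against competing RdRp and reverse transcriptase (RT) profiles before you cluster anything. Your planned search yields predominantly RT-like proteins and can multiply the apparent viral candidates by about ten. A difference between peatlands could then reflect RT diversity, and correcting for depth would leave that error in place.

To get the profiles, construct a tree from each of the two alignments. Use named RdRps to identify the viral group, and maturases and group II intron proteins to identify the RT group. Build a profile from each, and carry forward only hits with a higher RdRp score. Also discard anything with a strong RT match in BLAST or an RT-like PalmScan core.

This procedure has been put to work before, but the share of real RdRps it removes is unmeasured. Cluster the retained proteins, subsample the libraries to equal depth, and count the clusters detected in each. Compare drained and intact peatlands with sites as your replicates, and report the outcome as candidate RdRp richness.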